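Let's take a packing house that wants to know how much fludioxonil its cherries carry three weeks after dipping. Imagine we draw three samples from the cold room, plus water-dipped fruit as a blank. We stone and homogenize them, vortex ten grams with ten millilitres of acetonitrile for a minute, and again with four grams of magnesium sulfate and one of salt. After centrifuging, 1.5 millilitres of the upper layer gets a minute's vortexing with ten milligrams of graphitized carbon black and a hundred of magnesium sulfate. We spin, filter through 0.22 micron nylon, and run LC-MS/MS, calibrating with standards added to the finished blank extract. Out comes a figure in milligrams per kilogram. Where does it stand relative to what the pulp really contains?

We start on the fruit, where fludioxonil sits mostly in the skin and its wax. Homogenizing includes that skin, and little leaves with the stones. Anything degraded during storage is a real decline in residue, and the compound is stable through a brief workup.

Next we extract. Fludioxonil is neutral and lipophilic, with a log P near 4, so salting out drives it into the acetonitrile, leaving little in the water or solids. That layer stays near ten millilitres, so our aliquot represents about one gram of fruit per millilitre.

Could the carbon take it? Graphitized carbon holds flat aromatic molecules, and standards added afterwards correct ion suppression but cannot reveal that loss. However, fludioxonil's two ring systems can twist about a single bond, and we have only about seven milligrams of carbon per millilitre, with acetonitrile and cherry pigments competing for it. Halving the result would take binding more typical of rigid, planar pesticides, so a small loss is likelier. Nylon can retain such compounds from water, but holds little from acetonitrile.

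We should therefore get a figure close to the true content of the stoned fruit, skin included, and probably slightly low, by roughly 5 to 15 percent. Spiking blank homogenate before extraction would quantify that ordinary shortfall.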